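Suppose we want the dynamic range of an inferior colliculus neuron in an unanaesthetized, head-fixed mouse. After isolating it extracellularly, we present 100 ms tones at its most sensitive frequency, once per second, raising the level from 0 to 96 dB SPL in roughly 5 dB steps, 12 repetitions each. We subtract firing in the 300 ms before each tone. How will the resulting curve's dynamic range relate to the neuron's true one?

I'll follow the response from the tone to the final subtraction. The sound first passes through the cochlea and brainstem, where loud tones can recruit middle-ear and efferent reflexes. Those belong to an awake animal's normal response, and about a second of total sound at each high level is unlikely to cause appreciable fatigue.

Next, I wonder whether each tone leaves adaptation behind. Because levels ascend, accumulated adaptation would selectively depress the top of the curve or shift sensitivity as I measure it. Collicular neurons do adjust to prevailing levels, especially during continuous stimulation. Here, though, each 100 ms tone is followed by 900 ms of silence, while most recovery takes tens to hundreds of milliseconds. A slower component could survive, but it would need to move the curve's endpoints by 5 dB or more to matter. At this duty cycle I expect less in most neurons.

Finally, the spikes become a count, and I subtract baseline. That window lies 600–900 ms after the previous tone ends, when offset firing and suppression should largely have passed. Subtracting a steady spontaneous rate lowers the curve without changing its width.

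I therefore expect the measured dynamic range, say the span from 10% to 90% of maximum driven response, to approximate the true one for these tones, within roughly a 5 dB step or so. If firing is still climbing at 96 dB, I would report it as a lower bound.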